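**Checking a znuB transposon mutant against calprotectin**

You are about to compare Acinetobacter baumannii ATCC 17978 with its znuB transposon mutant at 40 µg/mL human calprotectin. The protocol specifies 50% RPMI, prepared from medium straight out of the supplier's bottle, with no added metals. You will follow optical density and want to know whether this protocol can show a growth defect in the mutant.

**Assessment**

The protocol is suitable. A hidden defect is a concern in Chelex-treated RPMI, where scarcity of both manganese and zinc leaves wildtype and ΔznuB growing poorly even without calprotectin. The remedy there is 25 µM manganese with no added zinc. Because laboratories report different outcomes, anyone using that remedy should confirm that manganese produces a difference that zinc abolishes.

Your RPMI does not pass over Chelex. In untreated 50% RPMI, this transposon mutant shows its defect at 40 µg/mL calprotectin with no metal supplement.

**Procedure**

1. Grow overnight cultures of both strains under matching conditions, starting each replicate from a separate colony.
2. Prepare one batch of medium for the whole plate, so that every well ends up at 50% RPMI. Add neither manganese nor zinc.
3. Bring the test wells to a final 40 µg/mL calprotectin. Give the comparison wells an equal volume of the protein's buffer.
4. Inoculate both strains at the same starting density, and leave some wells uninoculated as blanks.
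5. Incubate at 37 °C and record optical density at regular intervals.
6. Subtract the blanks and examine the raw curves, making sure that both strains grow in the buffer-only wells.
7. At one time point shared by all wells, divide each strain's reading with calprotectin by its own reading with buffer alone.

**Interpretation**

Expect the mutant to keep a smaller fraction of its growth than wildtype does. Describe this as greater sensitivity to calprotectin. The protein binds more than one metal, so the size of the difference should not be read as a pure measure of zinc uptake.

**Action**

Run the protocol as written, in untreated 50% RPMI without added metals.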